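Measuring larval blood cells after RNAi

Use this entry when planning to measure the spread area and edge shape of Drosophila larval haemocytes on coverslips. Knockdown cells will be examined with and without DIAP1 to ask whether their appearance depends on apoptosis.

Both readouts could shift with the inhibitor itself. In adult fly intestinal stem cells, one DIAP1 line alone causes enlargement, and larger cells have more convoluted edges with or without it. Whether haemocytes respond likewise is not established.

1. Prepare DIAP1-only larvae, using the same line and driver, beside age-matched driver-only larvae. A greater share of large cells reveals a shifted baseline.
2. Consider comparing edges at similar areas, keeping the all-cell result because selection can hide real effects.
3. Score enlargement as persistent only when it exceeds the DIAP1-only group's.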